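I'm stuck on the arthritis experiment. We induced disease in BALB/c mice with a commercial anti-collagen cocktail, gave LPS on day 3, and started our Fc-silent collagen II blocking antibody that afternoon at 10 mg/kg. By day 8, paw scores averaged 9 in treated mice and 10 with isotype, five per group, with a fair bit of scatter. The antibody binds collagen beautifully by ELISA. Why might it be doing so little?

My best bet is that you dosed too late. The cocktail binds cartilage within hours and starts fixing complement, so by day 3 your blocker faces occupied sites and inflammation that it cannot switch off.

Next is epitope coverage. The cocktail contains four or five clones against several sites, and binding collagen by ELISA doesn't show that you block any of them. Dose may also contribute, since 10 mg/kg is about 0.2 mg per mouse against typically 1.5 mg or more of cocktail.

Before using more mice, run a competition ELISA on native mouse collagen II with labeled cocktail, titrating your antibody in before or after it. Blocking only when added first points to timing, needing a large excess points to dose, and a low plateau means you need a different blocker or a combination. Check binding on unfixed mouse cartilage sections too, as your epitope may be buried in tissue.

If it competes, compare 10 and 50 mg/kg given a day before the cocktail and repeated on day 2, alongside an Fc-silent isotype and a high-dose day 3 arm. Use about ten mice per group, randomized within cages and scored blind, since five could easily hide a moderate effect. If it blocks only some clones, try inducing disease with an arthritogenic combination of those to test the mechanism.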